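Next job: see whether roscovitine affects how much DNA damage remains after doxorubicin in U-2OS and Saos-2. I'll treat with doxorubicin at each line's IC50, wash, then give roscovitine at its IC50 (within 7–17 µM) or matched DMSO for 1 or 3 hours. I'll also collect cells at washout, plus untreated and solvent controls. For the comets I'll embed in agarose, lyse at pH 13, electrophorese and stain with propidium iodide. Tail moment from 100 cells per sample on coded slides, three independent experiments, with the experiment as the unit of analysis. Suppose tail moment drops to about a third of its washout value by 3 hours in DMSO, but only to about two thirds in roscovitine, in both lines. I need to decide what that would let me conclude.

Both arms start from the same damage, because roscovitine is added only after washout. Could it make enough breaks of its own to explain the gap? It would have to generate about a third of the doxorubicin signal within 3 hours. That is unlikely for a CDK inhibitor that does not attack DNA directly, used at 7–17 µM. Its IC50 reflects growth inhibition over much longer exposures, and apoptotic fragmentation generally takes longer than this window and gives distinctive, mostly headless comets. A roscovitine-only well is easy to include, but I'd expect it to sit near the solvent control.

Tail moment falls by about two thirds in DMSO and one third in roscovitine. Alkaline comets combine single-strand breaks, double-strand breaks and alkali-labile sites, so the result concerns strand damage overall. Saos-2 lacks p53, so the effect would not require it.

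If the difference holds across the three experiments, I can conclude that roscovitine slows the removal of doxorubicin-induced DNA damage in both lines, leaving roughly twice the tail moment at 3 hours.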